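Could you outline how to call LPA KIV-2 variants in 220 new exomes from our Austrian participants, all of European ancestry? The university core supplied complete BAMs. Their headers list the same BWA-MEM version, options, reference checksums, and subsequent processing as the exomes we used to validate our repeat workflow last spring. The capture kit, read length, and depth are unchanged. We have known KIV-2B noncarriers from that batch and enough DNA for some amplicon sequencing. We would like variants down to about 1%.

The first thing I check with supplied BAMs is how they were aligned. That alignment divides reads between KIV-2 and its near-identical neighbors, and later realignment cannot repair the division. A different aligner, version, option, or reference would mean remapping every read with the validated pipeline. Your headers confirm an identical pipeline, so remapping would add nothing. Use the BAMs as delivered.

1. Determine each participant's subtype. Count LPA reads containing your workflow's short motif spanning the T allele at position 86 of KIV-3 exon 1. Set the threshold at the mean plus two standard deviations of the counts in your known noncarriers. Counts above it predict KIV-2B carriage. The marker is imperfect, but it was established in Europeans and suits your cohort.

2. Choose the region. For predicted carriers, use the whole repeat. For everyone else, omit the first-exon region of the reference's KIV-2B unit, the third copy in transcription direction. In noncarriers it attracts foreign reads, probably from KIV-3, whereas omitting it in carriers loses real signal.

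3. Extract within strict repeat boundaries and keep multimapping reads. Including neighboring kringles or the entire gene creates many false variants.

4. Realign the extracted reads to one KIV-2 unit, and call variants down to about 1% with your established settings.

5. Inspect exon 1 positions 14, 41, and 86. These KIV-2B variants should have similar fractions within a carrier. Roughly a fifth of Europeans lack the subtype, so seeing them in nearly everyone suggests misassigned reads.

6. Compare a subset with repeat-specific amplicon sequencing. Calculate F1 = 2TP/(2TP + FP + FN), where TP counts shared calls, FP exome-only calls, and FN amplicon-only calls. Do this separately for carriers and noncarriers. Values around 90% or better are plausible, although the supporting evidence is limited.

Report each variant with its fraction, bearing in mind that you cannot assign it to a particular copy.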